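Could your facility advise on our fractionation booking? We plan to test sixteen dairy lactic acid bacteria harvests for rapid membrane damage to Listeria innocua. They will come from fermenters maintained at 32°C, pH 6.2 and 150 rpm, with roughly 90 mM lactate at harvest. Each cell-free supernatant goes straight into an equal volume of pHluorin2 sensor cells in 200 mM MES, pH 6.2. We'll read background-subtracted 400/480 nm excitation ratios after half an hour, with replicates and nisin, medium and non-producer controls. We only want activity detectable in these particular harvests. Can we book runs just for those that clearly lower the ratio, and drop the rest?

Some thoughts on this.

The usual expectation is that a pore-forming bacteriocin lets the sensor's internal pH fall to that of the buffer, lowering the ratio, while inactive harvests leave it alone. Could an inactive harvest lower it anyway? The obvious route is lactic acid entering intact cells. After mixing, though, you have about 45 mM lactate at pH 6.2, more than two units above its pKa, so only about 0.2 mM is undissociated. Both liquids start at the same pH, and the final 100 mM MES will hold it there. Any modest lactate shift should also appear in your non-producer control.

Fermentation medium can fluoresce and absorb at 400 nm, which could distort the ratio. Background subtraction and the medium control largely cover that, and nisin shows you what a real collapse looks like, so I doubt optics would create a clear hit.

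Since you will discard the negatives, I also wonder whether real damage could go unseen. That would happen if there were no pH gradient to lose, but healthy Listeria should keep its cytoplasm well above 6.2, and the nisin response will confirm that. Half an hour is ample for typical pore formers. You could miss slow cell wall inhibitors, very dilute peptides or compounds made under other growth conditions, but those fall outside your aim of finding rapid, detectable damage in these particular harvests.

I'm fairly confident the screen will sort them as you intend. Yes, book runs for the harvests that clearly and reproducibly lower the ratio against the controls, and drop the rest.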